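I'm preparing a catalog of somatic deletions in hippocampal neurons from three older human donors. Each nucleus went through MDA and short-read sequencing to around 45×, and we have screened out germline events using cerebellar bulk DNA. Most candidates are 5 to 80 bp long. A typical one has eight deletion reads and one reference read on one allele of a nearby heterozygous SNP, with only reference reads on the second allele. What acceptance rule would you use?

Tolerate one reference read on the deletion's haplotype, forbid deletion reads on the second, and fit each neuron's minimum support. Faulty mapping or clipping often produces that stray read, and rejecting such sites forfeits about three true deletions in ten.

To limit chimeras, compute T(c), candidates supported by c reads over positions with c phaseable reads, starting at two. Fit T(c) = k1 + E(c), with errors E(c) = k2·exp(−k3(c−2)) and nonnegative coefficients. The minimum is the first c where ΣE/ΣT, from c upward, drops under 0.1. Your example passes if that minimum is eight or less.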